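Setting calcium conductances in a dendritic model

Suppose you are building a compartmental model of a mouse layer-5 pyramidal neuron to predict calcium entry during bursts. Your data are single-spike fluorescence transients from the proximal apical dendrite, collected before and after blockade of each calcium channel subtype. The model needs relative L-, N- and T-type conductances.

Conductances fitted to 1 − drug/control inherit the assumption that each drug leaves the local spike intact. Here that can fail badly. ML218 plus NNC 55-0396 shrinks the spike, so a calcium loss of roughly a third probably exaggerates T-type influx. N-type block removes BK potassium channel activation, broadens the spike and increases calcium, which would imply a negative conductance. The voltage measurement therefore decides which data you can fit.

1. Record calcium at about 20 kHz with a fast, low-affinity indicator, such as 2 mM Cal-520FF. Fit ΔF/F with a product of sigmoids and differentiate to estimate the current's time course.

2. For every blocker, image voltage at the same site with identical delivery, in separate cells if necessary. Somatic recordings cannot substitute. Load JPW1114 for 30 minutes, repatch without dye, acquire at 20 kHz, correct bleaching and average about four trials. Millivolt calibration is unnecessary.

3. In 8–10 cells, compare heights, align peaks and subtract control from drug. Judge differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak against prestimulus noise. Widening in the first window suggests tight BK coupling, while L-type or SK block acts later.

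4. Where calcium rises or widening is early, apply 1 μM iberiotoxin and then the blocker. Compare 1 − (signal with both)/(signal with iberiotoxin) with the blocker's effect alone. A reversed sign supports coupling. Fit this value using the broadened waveform.

5. Where the spike shrinks, report both reductions, leave the conductance unresolved and test a chemically unrelated blocker.

6. Accept a reduction as an approximate share only with selective block and an unchanged spike. Lacking voltage data, report drug-sensitive fractions, note possible spike effects and do not rank conductances.

The evidence for these effects is limited, and laboratories disagree. Verify their size and direction by measuring both signals in each species, cell type and compartment you model.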